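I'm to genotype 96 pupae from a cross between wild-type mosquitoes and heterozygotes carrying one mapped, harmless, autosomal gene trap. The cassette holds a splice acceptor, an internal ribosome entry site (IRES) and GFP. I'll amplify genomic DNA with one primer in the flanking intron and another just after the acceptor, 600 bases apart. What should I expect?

Every call rests on one small recognition site, and such tests miss any form of the target that doesn't offer it. In sugar analysis, an extra galactose cap can defeat the enzyme used to detect terminal galactose, so capped chains score negative.

Could my site go missing? A glowing trap can splice to a cryptic acceptor just before the reporter, dropping everything between the two acceptors. Mapping its RNA would therefore call for primers within GFP. But my template is DNA. However these pupae splice the message, every carrier's chromosome keeps both primer sites.

I'll use the primers as planned, and expect a 600-base band from about half the pupae.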